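# Collecting a moth spermatophore without dissecting the female

## The male finishes after mating is interrupted

Interrupting a mating does not necessarily leave an incomplete spermatophore, the package in which a male transfers sperm and seminal proteins. In the moth *Spodoptera exigua*, a male whose mate is removed five minutes into copulation goes on to complete his spermatophore outside her.

The usual way to study what a male contributes is to let mating finish and dissect the female. That spermatophore has formed against her tissues and secretions, which makes it hard to attribute a protein or enzyme activity to either sex. Interruption gives you another workable option: a spermatophore finished without further contact with her.

## Collecting from the male

1. Let the pair mate for five minutes, timed from the start of coupling.
2. Gently remove the female.
3. Keep the male alive and let him continue, rather than collecting at separation.
4. Collect the spermatophore once he has completed it.

This yields material suitable for immunoblotting. Five minutes is a condition that works, not a known optimum. Completion time and success rate aren't established, so watch the males and allow spare pairs.

## What removing the female tells you

Do not assume that the proteins remain intact. The male accessory gland protein PBP4 is cleaved even in externally completed spermatophores, so its cleavage does not need the female's continued presence. A protease from the male is the likely reason, although female secretions picked up during coupling could supply or activate the enzyme, as freedom from female material isn't established. Use virgin male accessory glands as your reference for a protein before transfer.

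To see whether collection method matters for your protein, immunoblot completed spermatophores from interrupted and natural matings side by side. Cleavage progresses with time, so freeze both at the same interval after coupling begins, once both are finished, and extract them identically.

## When to interrupt and when to dissect

The method works in laboratory *S. exigua*. Its reach to other species, other separation times and proteome-wide work isn't established, nor is whether these spermatophores match natural ones in size, structure or sperm content. Dissection after natural mating remains appropriate for studying sperm storage or a protein's fate inside the female.

To ask whether seminal protein processing in *S. exigua* needs the female's continued presence, remove her at five minutes and collect the spermatophore the male completes.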